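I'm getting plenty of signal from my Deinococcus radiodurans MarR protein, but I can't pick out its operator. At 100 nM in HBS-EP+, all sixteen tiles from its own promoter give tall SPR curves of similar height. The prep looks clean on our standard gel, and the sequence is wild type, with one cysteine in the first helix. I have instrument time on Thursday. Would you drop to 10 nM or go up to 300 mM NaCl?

SPR responses measure bound mass, so linked proteins can inflate them. Your single cysteine could form disulfides between dimers in that reductant-free buffer, making every tile look positive. Dilution and salt would not break those bonds.

On Thursday, pre-reduce the protein and put fresh 1 mM DTT in the sample and running buffers, keeping everything else unchanged. If binding narrows to a few tiles, oxidation probably hid the operator, and future screens should include DTT from the start. Nobody knows how common this is, so if nothing changes, examine electrostatics, aggregation and surface binding.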